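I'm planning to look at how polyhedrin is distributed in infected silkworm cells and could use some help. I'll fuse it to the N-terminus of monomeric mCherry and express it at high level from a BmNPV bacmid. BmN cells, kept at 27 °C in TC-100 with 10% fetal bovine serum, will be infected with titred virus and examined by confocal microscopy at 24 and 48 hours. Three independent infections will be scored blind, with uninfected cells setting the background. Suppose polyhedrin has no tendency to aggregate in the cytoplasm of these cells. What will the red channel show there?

The label is the first possible source of misleading structure. Some red fluorescent proteins oligomerise and form foci when overexpressed, but mCherry is monomeric and generally stays soluble at high concentrations. Conspicuous foci would require substantial self-association or misfolding. With no aggregation contributed by polyhedrin, and with 27 °C favouring folding, that is unlikely.

mCherry also tolerates acid and proteases, so fusion protein delivered to lysosomes can remain fluorescent. For this to dominate, a sizeable share would have to accumulate there. Within 48 hours of infection, strong ongoing synthesis should keep the soluble pool far brighter, leaving at most occasional puncta. An mCherry-only virus would help identify these.

TC-100 and serum add little red fluorescence, and the medium's mild acidity does not quench mCherry. Infection rounds the cells and enlarges their nuclei, which narrows the cytoplasm without creating fluorescent aggregates.

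The cytoplasm should therefore show a diffuse, fairly even red signal above the uninfected background, with darker gaps for organelles and no prominent foci in most cells. It will probably be weak at 24 hours and stronger at 48, particularly with a very late promoter. Because polyhedrin carries a nuclear localisation signal, the nucleus may be considerably brighter than this cytoplasmic rim.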